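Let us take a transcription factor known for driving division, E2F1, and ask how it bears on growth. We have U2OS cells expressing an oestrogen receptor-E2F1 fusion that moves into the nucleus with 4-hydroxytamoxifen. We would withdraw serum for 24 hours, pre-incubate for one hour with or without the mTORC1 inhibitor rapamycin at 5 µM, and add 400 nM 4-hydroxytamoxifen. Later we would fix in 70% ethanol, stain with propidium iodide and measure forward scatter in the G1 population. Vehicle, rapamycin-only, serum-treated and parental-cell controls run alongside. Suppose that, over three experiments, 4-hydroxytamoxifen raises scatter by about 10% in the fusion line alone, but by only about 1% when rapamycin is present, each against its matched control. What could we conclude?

Your signal begins with the fusion entering the nucleus, so I would first ask whether rapamycin stops it there. At 5 µM it can bind immunophilins in the Hsp90 complexes that chaperone steroid receptors. But ligand-driven release and nuclear import do not require mTORC1, and explaining a fall from 10% to 1% would take a nearly complete block. That is unlikely, and nuclear staining would readily check it.

Next comes what the drug inhibits. Your dose far exceeds the nanomolar amounts needed, and long exposure can also impair mTORC2. That limits the specificity somewhat, although mTORC1 remains much the likeliest route to a size change.

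Finally, some cells leave the measurement. E2F1 pushes cells into S phase or apoptosis, but gating on G1 singlets removes most of these, and losing the largest G1 cells to S phase would tend to understate growth. Ethanol shrinks cells, but it acts on the matched controls too.

You can conclude that E2F1 activation enlarges G1 cells and that roughly nine-tenths of the scatter increase is rapamycin-sensitive, most likely reflecting a need for mTORC1. Report it as 10% in scatter, which is not a calibrated volume. Repeating at 20 to 100 nM would sharpen the attribution.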